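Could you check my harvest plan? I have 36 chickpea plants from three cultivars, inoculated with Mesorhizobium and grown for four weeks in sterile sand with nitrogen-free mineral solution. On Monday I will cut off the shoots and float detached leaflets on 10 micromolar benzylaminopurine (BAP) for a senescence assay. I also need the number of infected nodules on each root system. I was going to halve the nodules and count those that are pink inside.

Your plan is suitable. Colour becomes misleading when chickpea roots develop under an applied cytokinin such as BAP. They can then form pseudonodules, which contain no rhizobia but may turn pink inside by three to four weeks. In that situation, you would need to find infected cells in stained sections, even for the pink structures.

Your BAP touches only leaflets that have already left the plant. The roots grew without it, so the usual colour score applies.

1. Label each root system to match its leaflets, and wash off the sand gently.
2. Count all the nodules and halve them while they are fresh.
3. Record each interior as pink, white, green or decayed.
4. Compare pink nodules per plant among the cultivars, treating each plant as a replicate.

Keep the other categories in your table, since young or ageing nodules can be infected without being pink. State that you scored by interior colour, and avoid presenting the count as a rate of nitrogen fixation. You do not need to add sectioning to Monday's work.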